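Stir catalase into diluted manuka honey, and bacteria in it may start growing sooner. Catalase destroys peroxide, so you'd put that down to the honey's peroxide. But it can also relieve inhibition by methylglyoxal, a separate ingredient, and nobody is sure how. You've changed two things, and entered both under one heading.

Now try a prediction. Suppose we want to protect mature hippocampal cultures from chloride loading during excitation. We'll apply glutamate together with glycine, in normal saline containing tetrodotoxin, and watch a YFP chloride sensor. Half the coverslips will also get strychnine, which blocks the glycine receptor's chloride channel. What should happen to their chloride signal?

If you said it shrinks, you've assumed that our inhibitor has just one consequence, when the signal will add up all of them. Strychnine is our catalase, and entry through glycine receptors is our peroxide. The forgotten ingredient is entry everywhere else. In honey the two effects point the same way, but here they compete. Open glycine receptors hold the voltage down, and without them glutamate depolarizes the cell much further. The chloride response can nearly double. You'd be tempted to blame acid, which quenches YFP, and miss that your protection had backfired.

So closing a chloride pathway can raise chloride, probably because depolarization pulls more through the others. Before you say pH, rerun the treatment in about 8 mM external chloride, with gluconate making up the rest. True influx should disappear. Then go to current clamp, and measure the voltage with strychnine alone, the agonists alone, and both.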